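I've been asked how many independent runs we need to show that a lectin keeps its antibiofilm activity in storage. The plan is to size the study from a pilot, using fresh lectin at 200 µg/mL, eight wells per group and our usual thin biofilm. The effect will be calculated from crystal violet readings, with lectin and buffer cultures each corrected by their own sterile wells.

My sample size will inherit an assumption: that background is unchanged by the presence of cells. If cells lower it, the correction overshoots, and replication only makes the wrong answer more precise.

Our lectin might hold dye in sterile wells, probably by coating them, yet contribute less among bacteria. The pilot would exaggerate inhibition. I would book too few runs, or spend months tracking an activity that doesn't exist.

So the number must wait. Protein alone can stain more than a treated culture, which makes it an unsafe blank. I'll plot the pilot's four raw groups, use sterile medium with buffer for both cultures, and log protein-only staining separately as interference. Then I'll size the study from the treated-minus-buffer difference and its variation between independent runs. If that difference is near zero, I'll ask for attached-cell counts before scheduling any storage work.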